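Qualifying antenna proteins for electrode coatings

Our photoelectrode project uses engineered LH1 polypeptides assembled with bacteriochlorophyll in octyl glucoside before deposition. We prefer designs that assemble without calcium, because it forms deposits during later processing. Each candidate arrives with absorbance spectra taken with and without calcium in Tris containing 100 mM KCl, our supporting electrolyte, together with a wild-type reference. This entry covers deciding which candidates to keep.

1. Calculate ionic strength before rejecting anything, using I = ½Σcz² with each ion's molarity c and charge z. Our electrolyte exceeds 0.1 M, and fragile designs can lose calcium-free assembly near 0.06 M. The wild-type reference tolerates salt and gives no warning.

2. Retest in 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, which gives about 0.015 M. Omitting KCl matters most. Avoid back-titration and phosphate, since both add ions and phosphate precipitates calcium.

3. Combine matched α and β partners with pigment, then dilute the detergent from 0.9% toward 0.64% to find the strongest B820 subunit band.

4. Prepare portions with no addition, 5 mM CaCl₂ and 15 mM NaCl. The last matches the ionic strength that CaCl₂ adds.

5. Chill to 4 °C to form LH1, and compare its band with free pigment to judge yield. Keep candidates that assemble without calcium.

6. Repeat with increasing KCl. The salt limit rests on little evidence, and each design's tolerance determines which assembly solution we can use.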